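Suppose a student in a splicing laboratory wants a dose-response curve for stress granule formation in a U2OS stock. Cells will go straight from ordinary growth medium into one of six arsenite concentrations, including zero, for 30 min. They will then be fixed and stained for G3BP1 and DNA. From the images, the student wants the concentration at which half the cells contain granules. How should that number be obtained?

Start with how a spot arises. Arsenite inhibits translation initiation, ribosomes run off their messages, and the released mRNA condenses with proteins including G3BP1. The resulting spots are well-characterized stress granules.

A count can stop reflecting this process when cells also receive something that disturbs splicing, transcription or export. Isoginkgetin nearly eliminates the capacity to form granules, which shows only under stress. Madrasin creates G3BP1 puncta that are not canonical granules, so they need more markers and cycloheximide and ISRIB tests. Here the cells pass directly from growth medium into arsenite. There is no pretreatment to introduce either complication, and G3BP1 alone is an adequate marker.

It follows that the responding fraction at dose d is f(d) = positive cells / all cells scored. Use the DNA stain for the denominator, and fix one definition of a positive cell for every dose. Calculate f separately for each independent experiment, fit a sigmoid against log dose with the zero-dose wells as the baseline, and report the concentration at which the curve crosses 0.5.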